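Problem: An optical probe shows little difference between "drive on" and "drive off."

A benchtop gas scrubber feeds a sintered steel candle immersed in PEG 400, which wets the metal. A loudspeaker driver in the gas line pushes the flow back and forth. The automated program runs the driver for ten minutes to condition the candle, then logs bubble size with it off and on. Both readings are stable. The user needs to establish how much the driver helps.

Likely cause: Conditioning has altered the control. Reverse pulses probably lodge viscous liquid in the pores, and subsequent steady bubbles can be roughly a third smaller, masking the driver's benefit. The change may persist for thirty minutes or until drying, so stability does not establish recovery.

Remedy: Drain, clean and dry the vessel and candle. Remove the conditioning step. Collect every settled "off" reading before the driver first runs, then collect the "on" readings at equal outlet flow. Evidence across diffuser types is thin, so check whether the new "off" bubbles are larger than the old ones.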